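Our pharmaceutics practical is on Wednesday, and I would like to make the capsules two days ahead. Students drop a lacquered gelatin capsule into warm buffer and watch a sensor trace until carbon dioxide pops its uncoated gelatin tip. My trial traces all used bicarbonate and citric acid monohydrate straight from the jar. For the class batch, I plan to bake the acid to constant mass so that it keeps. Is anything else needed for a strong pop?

Skip the baking, or expect the pop to lose roughly 60% of its pressure. Water in the crystals helps the charge react quickly, and speed matters because the tip seems to weaken the longer it soaks. Prepare the capsules with untreated monohydrate in air held at 15–19% relative humidity, and heat-seal them in foil containing that air. Leave them at room temperature with no drying sachet. They should pop later but about as hard. This rests on limited testing, so try five stored and five freshly made capsules before teaching with them.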